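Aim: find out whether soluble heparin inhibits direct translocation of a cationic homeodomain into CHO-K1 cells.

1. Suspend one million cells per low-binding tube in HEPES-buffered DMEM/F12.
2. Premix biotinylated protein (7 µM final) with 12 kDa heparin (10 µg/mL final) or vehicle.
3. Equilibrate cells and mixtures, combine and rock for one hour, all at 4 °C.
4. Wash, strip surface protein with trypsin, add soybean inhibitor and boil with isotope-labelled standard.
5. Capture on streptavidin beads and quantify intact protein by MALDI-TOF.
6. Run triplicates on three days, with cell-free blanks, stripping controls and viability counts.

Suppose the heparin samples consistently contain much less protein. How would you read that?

Picture the homeodomain in the premix, where it meets heparin before it meets a cell. We have roughly 0.8 µM heparin against 7 µM protein, or about eight proteins per chain. That sounds like too little competitor, but each chain carries dozens of negative charges and can bind several proteins, so a substantial effect is plausible. Bound protein is less able to engage the cell surface. Some complexes might cluster, but sequestration is still a way of inhibiting entry, and aggregates pelleting with cells would tend to raise the signal.

Next, the protein spends an hour with the cells. Could heparin merely be blocking endocytosis? Both cells and mixtures are chilled before they meet, so vesicular uptake should be largely suppressed from the outset. Any warming during stripping would come after washing and while trypsin removes the remaining surface protein, leaving limited opportunity for uptake. Incomplete stripping could make reduced surface binding look like reduced entry, but the stripping controls test that directly. Cell-free blanks cover protein carried on the tube, and viability counts address entry into damaged cells.

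Finally, the internalized protein is released. Trypsin has been inhibited, and boiling limits digestion by cellular proteases. Residual heparin could conceivably impair capture or ionization, but most has been washed away, and the labelled standard shares those steps with the analyte, so their ratio should hold. Measuring intact protein also avoids counting clipped surface fragments.

I would go ahead as planned. With those controls behaving, we can be reasonably confident that much less protein means soluble heparin inhibits direct translocation into CHO-K1 cells under these conditions at 4 °C. The likeliest explanation is that it binds the homeodomain and competes with the cell surface, and the remaining risk of a measurement artefact looks small.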